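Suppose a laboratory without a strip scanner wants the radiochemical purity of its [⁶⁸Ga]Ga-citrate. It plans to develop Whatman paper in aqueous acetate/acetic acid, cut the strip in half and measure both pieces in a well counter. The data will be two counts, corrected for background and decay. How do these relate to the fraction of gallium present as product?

Start by cutting and counting a strip of eluate alone, alongside a product strip spotted and developed identically. The need for it follows from what reaches the upper piece.

Let p be the true product fraction, and let f be the fraction of free gallium that travels above the cut. For a mixture of these two species, with all product in the upper piece, that piece's share of the counts is

U = p + f(1 − p).

Reading U as purity assumes that f is zero. Yet on paper in aqueous acetate, free ⁶⁸Ga can split between the origin and the front, making U too high by f(1 − p). One batch strip cannot give both unknowns. For eluate, however, p = 0, so U = f. The split differs from lab to lab, which is why f must be checked locally.

If the eluate's upper piece counts at background, keep paper and report 100U. Otherwise, use iTLC-SG in 1.36 g sodium acetate and 0.58 mL acetic acid per 100 mL water, where free gallium lies near Rf 0.1 and product near 0.9. Repeat both controls, cut at about Rf 0.5 and report 100U from those strips.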